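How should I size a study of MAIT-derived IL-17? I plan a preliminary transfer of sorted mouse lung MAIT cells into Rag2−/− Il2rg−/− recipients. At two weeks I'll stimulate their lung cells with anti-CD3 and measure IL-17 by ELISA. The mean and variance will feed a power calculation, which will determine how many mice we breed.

Ordinarily you'd trust the sort and use those values, but conventional T cells will have grown to nearly a tenth of the graft, and they also respond to anti-CD3. Give anti-CD4 and anti-CD8 intraperitoneally, 0.1 mg apiece, on days 2 and 6 only. Contaminants become undetectable while final MAIT frequency barely moves, and the graft still contains CD4+, CD8+ and double-negative cells. Check purity and absolute subset numbers against untreated recipients, and include antibody-only mice. Then base your calculation on the clean, treated grafts.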